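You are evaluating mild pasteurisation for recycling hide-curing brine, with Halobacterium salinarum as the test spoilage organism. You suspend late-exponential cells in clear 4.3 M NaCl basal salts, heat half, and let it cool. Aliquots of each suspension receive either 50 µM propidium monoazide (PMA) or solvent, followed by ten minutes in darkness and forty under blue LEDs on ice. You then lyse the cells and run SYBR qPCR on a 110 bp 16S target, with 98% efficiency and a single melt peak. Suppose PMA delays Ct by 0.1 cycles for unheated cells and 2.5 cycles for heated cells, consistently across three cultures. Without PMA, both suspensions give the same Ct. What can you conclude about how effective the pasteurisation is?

At 98 percent efficiency, a delay of 2.5 cycles means about 5.5 times less amplifiable DNA, leaving roughly 18 percent of the signal. It is tempting to call that 18 percent survival, but the polymerase copies any target that PMA has failed to modify. That includes DNA inside intact cells and exposed DNA that the dye missed.

Several explanations can be put aside. Matching Ct values without PMA argue against heat destroying the template or changing its extraction. The efficiency and single melt peak make an amplification artefact unlikely. Clear liquid and forty minutes of illumination leave little concern about shading, and the unheated result suggests that handling did not make the cells leaky.

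However, that unheated result would look the same if the dye barely worked. Nothing here shows how large a delay completely dead cells would give.

This matters because the dye was applied in 4.3 M sodium chloride. PMA is positively charged, and its binding is helped by attraction to negatively charged DNA. So much sodium screens that attraction and should weaken binding considerably. A short, 110 bp target then has a good chance of escaping modification. Even complete killing might produce only 2.5 cycles, and three cultures would agree because they share the same chemistry. Simply diluting the brine would mislead you too, since Halobacterium lyses at low salt.

My reading is that heating damaged membranes in a substantial share of cells, probably at least four fifths, but that this assay cannot tell you the log kill. I am confident that 18 percent survival is unsupported, and I think salt interference is likely to be understating the effect, although that remains an inference. Before judging the process, plate dilutions of heated and unheated suspensions, made in full-strength brine, on high-salt medium. Incubate them for a few weeks so that injured cells can recover, and let the reduction in colonies decide its effectiveness.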